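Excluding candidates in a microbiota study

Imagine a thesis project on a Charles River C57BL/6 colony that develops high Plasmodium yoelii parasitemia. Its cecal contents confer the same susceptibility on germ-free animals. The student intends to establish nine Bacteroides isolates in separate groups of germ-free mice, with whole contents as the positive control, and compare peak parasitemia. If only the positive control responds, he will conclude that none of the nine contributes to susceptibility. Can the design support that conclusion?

It cannot. The positive control shows that the recipients respond to a community, which does not ensure that they respond to an active isolate. A human Bacteroides caccae isolate fails alone in germ-free mice but raises parasite burden in susceptible-colony mice rendered resistant by vancomycin. A need for partner bacteria is the probable explanation, although dosing, engraftment and immune maturity have not been excluded.

The appropriate first screen is add-back in the affected colony. Mice drink vancomycin at 0.25 g/L for two weeks, with a weekly change, and depletion of Bacteroides is confirmed. After withdrawal, they receive 200 µL of one isolate by gavage on each of eight days before challenge. Each day's suspension is a 10 mL, 48-hour anaerobic culture taken up in 1 mL of saline. Untreated colony mates define full susceptibility, and antibiotic-only mates must remain resistant. An active isolate can return parasitemia to about the untreated level.

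The student should screen all nine this way and reserve germ-free mice for asking whether a hit acts alone.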